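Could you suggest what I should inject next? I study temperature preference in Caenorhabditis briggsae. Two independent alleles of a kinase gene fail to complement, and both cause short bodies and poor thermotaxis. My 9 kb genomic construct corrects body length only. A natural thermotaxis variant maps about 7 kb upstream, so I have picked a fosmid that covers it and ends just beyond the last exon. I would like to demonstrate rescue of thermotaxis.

Start with overlapping fosmids that together reach roughly 25–40 kb beyond both ends of the gene. Your chosen clone omits nearly everything downstream. Mapping shows only where strains differ, so essential shared elements could lie there or farther upstream. If the variant sits within a neighboring gene, include all of that gene.

Your alleles already implicate the kinase. Co-inject the clones, which can recombine in the array, at about 10 ng/µL each with a fluorescent marker. Alongside them, test each fosmid alone, your 9 kb construct and the marker alone. Score length and thermotaxis separately in at least three lines per mixture, with at least three assays each.

If only the combination works, trim each end, and check that disrupting the kinase abolishes rescue. If nothing works, go wider or add complex genomic carrier DNA before abandoning the gene.

The distances come from one C. elegans locus, where the extra DNA may supply enhancers or just prevent silencing. Trimming will tell you what your locus requires.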